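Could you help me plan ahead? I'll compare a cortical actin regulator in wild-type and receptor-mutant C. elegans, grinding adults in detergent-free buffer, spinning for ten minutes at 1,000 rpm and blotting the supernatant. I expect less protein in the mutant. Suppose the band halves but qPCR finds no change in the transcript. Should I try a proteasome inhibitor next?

Before that, notice that you will measure only part of each sample. When a cleanup sorts material by what it is attached to, groups with different attachments lose different amounts. Genome assemblers meet this when software trims sequence ends that fail to align with the other parental copy, making real genes look absent.

Your trimmed ends are the pellet, which can hold plasma membrane and its bound proteins. If more of the regulator sediments in the mutant, you would be chasing degradation that never happened.

In worms, even 1,000 rpm can pellet enough extra protein in one genotype to halve its band. So first boil about 100 adults per strain in 60 µl of SDS lysis and sample buffer, and load about 25 worms' worth uncleared. Separately, spin matched homogenates as usual, resuspend each pellet to its supernatant's volume, and blot equal volumes. A larger pelleted share with an undiminished total means redistribution. Try the inhibitor only if the total falls.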